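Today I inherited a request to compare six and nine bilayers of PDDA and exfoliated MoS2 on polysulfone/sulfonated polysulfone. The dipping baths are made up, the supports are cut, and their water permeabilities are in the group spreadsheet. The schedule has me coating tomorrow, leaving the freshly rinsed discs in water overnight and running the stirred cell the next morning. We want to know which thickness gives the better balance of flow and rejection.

These readings come from whatever coating remains after the overnight soak. A never-dried film can peel from this support in water, so I might end up comparing bare patches instead of thicknesses. I will give every rinsed disc 10 minutes at 60 °C before soaking, stopping well before the support dehydrates and loses its permeability. With free PDDA I should still keep over half the flow, and a nanosheet polycation would preserve more. The adhesion evidence is only visual, so I will check for shed film beside an undried spare.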